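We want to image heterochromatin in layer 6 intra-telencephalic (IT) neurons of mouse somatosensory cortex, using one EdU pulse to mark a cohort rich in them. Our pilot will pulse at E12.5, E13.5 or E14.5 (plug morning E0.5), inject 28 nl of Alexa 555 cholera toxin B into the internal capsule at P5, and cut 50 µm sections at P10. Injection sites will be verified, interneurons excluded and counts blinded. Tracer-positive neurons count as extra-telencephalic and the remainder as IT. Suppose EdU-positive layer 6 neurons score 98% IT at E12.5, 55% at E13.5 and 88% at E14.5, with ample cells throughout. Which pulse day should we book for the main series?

On the numbers alone we would choose E12.5, but the shape of the series is odd. It says that layer 6 starts out almost purely IT, becomes mixed a day later and then returns to IT. We expect the earliest neurons there to be mainly subplate and corticothalamic cells, with IT neurons becoming more common among those born later. Since we call anything without tracer IT, every failure to label counts in its favor.

Could this be counting noise or misplaced injections? Ample cells, blinding and verified sites make both unlikely, and excluding interneurons removes one obvious tracer-negative population. EdU dilution does not rescue the early result either. Continued divisions could leave some later-born neurons weakly labeled, but that would hardly erase the strongly labeled early corticothalamic cells. Five days is also plenty for retrograde transport in a pup.

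What survives is whether each cohort has axons that can take up the tracer. A correctly placed 28 nl deposit reaches only part of the internal capsule, and fibers from different depths and areas need not cross it equally. The E12.5 cohort should also be rich in subplate or layer 6b neurons, many of which may have no axon at that site at P5. They would score as IT without being the population we want. The 45% labeling at E13.5 shows that the tracer can work, but says little about its reach in that older cohort. All three percentages are therefore upper limits, and the 98% is the one most at odds with development.

At E14.5, the high score agrees with the expected birth order. Most neurons born then settle above layer 6, but we have ample cells within it. We will book E14.5, fairly confident in the choice though less so in the 88% itself. As one check, we will stain spare pilot sections for FOXP2, expecting most tracer-negative, EdU-positive layer 6 cells from that pulse to lack this corticothalamic marker.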